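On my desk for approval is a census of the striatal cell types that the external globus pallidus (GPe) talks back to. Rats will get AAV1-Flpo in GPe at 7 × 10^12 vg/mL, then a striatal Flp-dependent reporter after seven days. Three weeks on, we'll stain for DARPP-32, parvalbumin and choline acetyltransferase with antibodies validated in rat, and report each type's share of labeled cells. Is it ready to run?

Most people would query the antibodies, but these are validated in our species. What stops me is that membership in the census depends on direction of travel, within a circuit that runs both ways. Where two processes leave identical marks, the total can't tell me their proportions. Nor can anatomical bulk, since a large pathway may be a poor carrier.

Any spiny neurons that take up AAV1 through their own terminals in GPe would inflate the DARPP-32 share. Yet if I wrote off spiny neurons because that projection is enormous, I could delete real recipients and exaggerate the interneurons.

The odd, unexplained fact is that this injection can apparently label predominantly GPe recipients. Not every lab finds that, so the plan is ready once it includes a test of direction.

I'll add rats given 5% FluoroGold at our GPe coordinates, surviving at least four days, and others with GPe axons labeled. Mu-opioid receptor staining will outline striosomes, each paired with an equal patch of adjoining matrix. The matrix fraction should be near half for FluoroGold and much higher for boutons, and I'll see which our cells resemble.

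I'll also report a rough retrograde ceiling, (1 − viral fraction)/(1 − tracer fraction). That assumes retrograde AAV1 samples cells as FluoroGold does and the reporter works equally in both compartments, so I'll check that a constitutive reporter with the same capsid labels striosomes.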